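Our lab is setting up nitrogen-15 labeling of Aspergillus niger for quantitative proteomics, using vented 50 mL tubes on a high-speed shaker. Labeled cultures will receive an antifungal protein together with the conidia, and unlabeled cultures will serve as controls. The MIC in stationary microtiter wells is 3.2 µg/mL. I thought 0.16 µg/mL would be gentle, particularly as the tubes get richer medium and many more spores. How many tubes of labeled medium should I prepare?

You can only count tubes once you have weighed a treated harvest, and at MIC/20 there may be none. With vigorous shaking, a protein present from inoculation can block growth at roughly a sixtieth of its static MIC and allow only a few percent of normal biomass at half that dose. Extra nutrients and spores are no guarantee. This is known from very little work, done in flasks, so test your tubes directly.

Keep the final volume, speed, medium recipe, inoculum and harvest time, using unlabeled nitrogen to save money. Run a control and twofold steps from 0.2 to about 0.003 µg/mL, going further either way if partial growth is not bracketed. Select a dose that repeatably reduces the weight yet leaves a usable pellet. Tubes per replicate then equal required mass divided by that pellet's mass, rounded up.

Check that the labeled run gives the same treated-to-control ratio, and remember that heavily inhibited cultures may simply be developmentally behind. If you only want early responses, treat pregrown labeled mycelium briefly instead.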